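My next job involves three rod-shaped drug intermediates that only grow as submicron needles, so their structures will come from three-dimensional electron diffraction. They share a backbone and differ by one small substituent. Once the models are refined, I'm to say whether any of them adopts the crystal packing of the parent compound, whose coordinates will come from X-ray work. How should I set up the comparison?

Using electrons changes how I get the coordinates, but the comparison is still geometry. XPac can call two structures similar in 3-D when only alternate molecules correspond. For very anisotropic molecules, a perfect 15 in Mercury can describe a single double layer and miss different stacking. I should watch for both with these rods.

For each pair, I'll select corresponding backbone atoms, run default XPac and see whether every molecule takes part. I'll follow with a Mercury overlay of 20, with molecular differences allowed and limits of 20% on distances and 20° on angles. If the picture shows only a double layer, I'll rebuild it with 30.

The two programs broadly agree on simple chalcones, but that doesn't establish their performance on my backbone or prove that 30 is enough. I can check by running 15, 20 and 30 at unchanged tolerances, with a known isostructural pair alongside. Any molecules that drop out need viewing, and near misses get slightly looser limits.

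I'll report isostructurality where XPac covers all molecules and a full overlay visibly extends outside the double layer. Where only a layer or subset agrees, I'll claim just that.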